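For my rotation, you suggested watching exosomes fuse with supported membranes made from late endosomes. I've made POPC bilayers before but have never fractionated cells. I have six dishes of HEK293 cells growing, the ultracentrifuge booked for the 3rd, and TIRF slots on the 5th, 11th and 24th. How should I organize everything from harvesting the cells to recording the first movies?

Fractionate on the 3rd and keep the endosomes at 4 °C, test bilayers on the 5th, aim for first movies on the 11th, and keep the 24th for repeats with a second prep. Don't freeze them, since thawed endosomes can form membranes that dock virus but don't support fusion, and exosomes may be affected too. Allow at most two weeks in the fridge, so book another spin around the 22nd.

Beforehand, reserve one dish to expand for that second prep, grow the rest to 80–90% confluence, and ask an experienced colleague to join you. Secure exosomes now, since making them requires conditioned medium and another spin.

On the 3rd, keep everything cold. Scrape cells into about 1 mL of 250 mM sucrose, 3 mM imidazole, pH 7.4, with protease inhibitors. Pass them through a 25-gauge needle about ten times, checking microscopically for broken cells but intact nuclei. Spin at 1,000 g for 10 minutes. Adjust the supernatant to 40.6% sucrose, overlay with 35%, 25% and homogenization buffer, and spin at about 150,000 g for 90 minutes in a swinging bucket. Collect the uppermost interface, even if faint, and refrigerate it. Blot for Rab7, LAMP1 and EEA1 to check enrichment.

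For the 5th, sonicate a portion of the endosomes with excess POPC vesicles, since native membranes rupture poorly alone. Deposit them as usual and check smoothness and photobleaching recovery, adding more POPC if recovery is poor.

On the 11th, make and check new bilayers. Label exosomes with self-quenching R18, remove free dye by size exclusion, dock them at pH 7.4, and record at 5–10 frames per second while switching to pH 5.5. Include POPC-only and dye-only controls, because dye aggregates can mimic exosomes.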